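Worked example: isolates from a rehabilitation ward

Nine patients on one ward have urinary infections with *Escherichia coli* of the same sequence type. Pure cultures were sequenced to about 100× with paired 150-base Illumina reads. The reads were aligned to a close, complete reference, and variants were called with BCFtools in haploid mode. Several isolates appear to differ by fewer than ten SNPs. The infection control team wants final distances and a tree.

Proceed with the existing calls. A second source of candidate sites is needed when nanopore reads go through Clair3 with `--haploid_precise`, which can label true SNPs heterozygous and drop them. These are Illumina reads called with BCFtools, so that step never occurred and there is nothing of that kind to rescue. Apply the usual filters, such as quality 30 and allele frequency 0.9. Mask repeats that short reads cannot resolve, mark poorly covered positions as N, and remove recombination where appropriate. Then count pairwise differences and build the tree.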